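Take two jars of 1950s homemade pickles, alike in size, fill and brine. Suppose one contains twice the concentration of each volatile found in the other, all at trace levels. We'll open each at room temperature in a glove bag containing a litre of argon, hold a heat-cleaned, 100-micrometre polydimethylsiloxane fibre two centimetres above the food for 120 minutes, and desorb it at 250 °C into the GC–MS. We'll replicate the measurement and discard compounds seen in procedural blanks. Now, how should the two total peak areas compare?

Let's follow one volatile from brine to detector. Some stays dissolved or held in the pickles, some enters the argon, and some sticks to the bag or escapes through it. Only a small share reaches the fibre, and it may not equilibrate in 120 minutes. But at trace levels each transfer is proportional to concentration. With matching brine, geometry and timing, we lose the same fraction from both jars, so these losses cancel.

Could the fibre fill up? We would need enough material to change the coating itself. Polydimethylsiloxane absorbs compounds into its bulk, so they don't compete for a limited number of sites. Trace volatiles won't approach that loading, and water and any vinegar acid are taken up poorly and alike in both jars.

At 250 °C, we might leave some heavy compounds behind or decompose some fragile ones, but again in similar fractions. Trace loads should stay within the detector's linear range. Removing the same blank compounds from both totals preserves the ratio, and minor peaks falling below threshold in the weaker jar should barely inflate it.

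We should therefore get about twice the total peak area from the richer jar. Compounds differ in recovery and response, but when each peak doubles, so does their sum.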